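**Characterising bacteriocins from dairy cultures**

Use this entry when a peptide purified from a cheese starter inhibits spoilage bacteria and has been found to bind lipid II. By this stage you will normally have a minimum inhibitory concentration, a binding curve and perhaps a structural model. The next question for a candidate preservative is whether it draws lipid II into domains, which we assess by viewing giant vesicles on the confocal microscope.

1. **Choose tail-labelled lipid II unless membrane data show that the stem is unused.** This choice matters most. The convenient lysine label can abolish visible clustering by a peptide that engages the pentapeptide. Micelle models may miss that contact, and a lysine side chain can move freely while the stem backbone is held.

2. **Build the precursor.** Phosphorylate omega-azido undecaprenol and incubate it with MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc. This places the reactive handle far from the headgroup.

3. **Attach the dye.** Mix 0.1 mM azido-lipid II, 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol. Keep it dark overnight at room temperature. Purify on DEAE cellulose to remove free dye, and assay phosphate to find the concentration.

4. **Image the vesicles.** Electroform DOPC with about 0.4 mol% probe in 300 mM sucrose. Add the vesicles to bacteriocin in 300 mM glucose on BSA-coated slides, where they settle. Excite at 488 nm, using untreated vesicles to exclude pre-existing patches.

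5. **Challenge any negative.** Try another dye position, since tail labels may disturb tail-binding peptides. Compare binding to probe and native lipid, although equal binding does not guarantee equal assembly.

6. **Verify with native lipid II.** Step 1 rests on qualitative experience with one ligand, so check yours. Use atomic force microscopy on supported bilayers at 1 mol%, or solid-state NMR transfer between separate nitrogen-15- and carbon-13-labelled peptide batches at 0.5 mol% lipid II, which limits crowding contacts. Include membranes without lipid II.

7. **Approach bacterial conditions.** Repeat in 1:1 DOPC/DOPG with and without 1 mM calcium, because both can change what forms. Titrate to compare the onset of assembly with the inhibitory concentration.

8. **Report patches as lipid clustering.** Alone, they demonstrate neither peptide oligomers nor how cells die.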